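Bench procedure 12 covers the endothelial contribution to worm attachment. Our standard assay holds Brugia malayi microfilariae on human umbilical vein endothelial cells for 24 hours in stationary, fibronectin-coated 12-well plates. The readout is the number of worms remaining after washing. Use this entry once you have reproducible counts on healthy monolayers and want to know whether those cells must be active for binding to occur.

1. Keep fixative out of the inactive control. Aldehydes can increase attachment by an order of magnitude or more, while unfixed, azide-treated cells may bind much as live ones do. Quenching and lighter fixation are unproven safeguards. Support is sparse and experience elsewhere is inconsistent, so test both treatments when setting up.

2. Determine the lowest sodium azide concentration that inactivates a monolayer without breaking it. Expect to reach the millimolar range. Too little leaves cells working, and too much may expose the coating.

3. Incubate with that dose for two hours at 37°C and give five washes in warm PBS. Thorough washing protects the worms, whose motility should remain normal.

4. Verify inactivity and confluence immediately after washing and again at 24 hours. Never skip this step. Azide inhibition is reversible, and a recovered monolayer is just another live control.

5. Include live, azide-treated and fibronectin-only wells in every run. The last should retain few worms, since sticking there can signal damage.

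6. Supply all wells from one serum preparation. Intact serum supports binding through C3, so heating only some of it would create a false difference. High baseline binding may also shrink the fixation effect.

7. Label any fixed wells as surface-modified. Adjust the inoculum in a pilot so that they remain countable, with many worms free, while live wells still exceed background.

8. Choose the equivalence margin and replication for the azide contrast in advance, because a nonsignificant result does not establish sameness. For n independent runs, compute d = ln(treated/live) per run. Report the 90% interval, exp[mean(d) ± t × SD(d)/√n], using n − 1 degrees of freedom.

9. Interpret the contrasts separately. An azide interval inside the margin indicates that binding needs no ongoing metabolism. A decrease with intact monolayers and worms suggests that activity contributes. An increase restricted to fixed wells points to chemistry rather than cell death.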